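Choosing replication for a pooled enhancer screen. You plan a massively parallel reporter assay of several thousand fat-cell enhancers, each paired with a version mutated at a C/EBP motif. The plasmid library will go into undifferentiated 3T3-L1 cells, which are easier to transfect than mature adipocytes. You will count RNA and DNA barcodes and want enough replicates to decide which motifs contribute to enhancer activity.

Test the host before sizing the screen, since extra barcodes cannot recover an effect that the cells do not show. An activating C/EBPβ site in HPV18 or HPV33 gives about a fourfold loss on mutation in HeLa, but little or none in C33A. My own suspicion is that C33A lacks the BRM and BRG1 activity needed to support the site. Fat-cell enhancers might show a similar dependence on the host, though not necessarily of that size.

Reports from different laboratories are mixed, so run a check in your cultures. Put a small set of wild-type and mutant pairs into undifferentiated cells and differentiated adipocytes, using about three independent parallel transfections. Include a known activating C/EBP-site mutant and its partner if available. Do not accept stimulation by overexpressed C/EBPβ in its place. Calculate RNA over DNA for each construct, then mutant over wild type within each cell state.

If the mutations lower activity in undifferentiated cells, keep those cells and size the screen from their effects. If the losses appear only in adipocytes, screen in adipocytes and report the motifs' function as dependent on cell type.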